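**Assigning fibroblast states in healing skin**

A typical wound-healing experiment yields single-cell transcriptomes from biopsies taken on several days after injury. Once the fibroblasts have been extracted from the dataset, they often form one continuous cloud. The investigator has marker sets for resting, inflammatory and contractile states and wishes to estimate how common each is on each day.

The tempting procedure is to take each cell's largest `score_genes` value. However, that function samples controls from expression bins, and abundant markers, such as collagens, occupy a bin too broad to supply fair comparisons. Every set thus carries a built-in advantage or handicap. Between similar states, this can outweigh the biology and hand most cells one label. Eliminating shared markers does not cure it.

The method of choice is Adjusted Neighborhood Scoring. Fibroblasts from all days are analyzed together, and genes are arranged by mean log-normalized expression. Markers within the highest 50 are omitted. Each set's genes are then withdrawn from the arrangement, and a 100-gene window is slid along the remainder. The window averaging closest to a marker's mean becomes its control. A cell's score is the average excess of its markers over their control means, and the largest score determines its state.

Each set should average approximately zero across the fibroblasts. Because scores are relative to the cells analyzed, they cannot establish that a state exists.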